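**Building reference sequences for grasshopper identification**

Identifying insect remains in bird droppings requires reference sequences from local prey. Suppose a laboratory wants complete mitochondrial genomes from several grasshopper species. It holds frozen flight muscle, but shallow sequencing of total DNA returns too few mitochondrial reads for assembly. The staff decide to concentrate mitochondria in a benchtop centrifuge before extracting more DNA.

Nuclear DNA cannot be assumed to sediment at 1,000 × g. In moth thorax, enough persists that a subsequent 6,000 × g pellet appears unenriched. Whether grasshoppers behave alike must be checked. After clearing at 1,000 × g, centrifuge aliquots at several forces between 2,000 and 8,000 × g to remove nuclear material, then recover mitochondria from each supernatant at 13,000 × g. Compare mitochondrial-to-nuclear qPCR ratios in both pellets against unspun homogenate. For each species, select the force producing the richest final pellet that still supplies a library.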